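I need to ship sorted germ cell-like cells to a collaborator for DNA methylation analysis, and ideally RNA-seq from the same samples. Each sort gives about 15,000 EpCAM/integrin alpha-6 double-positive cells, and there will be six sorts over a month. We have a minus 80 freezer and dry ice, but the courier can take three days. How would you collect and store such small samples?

I'd sort straight into a lysis buffer that preserves both DNA and RNA, freeze each sample at minus 80 and ship all six together. Qiagen RLT Plus followed by the AllPrep DNA/RNA Micro kit suits this scale, but agree it with your collaborator first.

- Sort into 350 µL of buffer with 1% beta-mercaptoethanol in a low-binding tube. With a 100 µm nozzle, 15,000 cells bring roughly 50 µL of sheath fluid, so check the volume and add buffer if it is much more.
- Vortex immediately, spin briefly and freeze on dry ice. Skip pelleting, which loses cells.
- Have your collaborator extract everything together to limit batch effects.
- Ship on a Monday in a thick, vented polystyrene box with about 10 kg of dry ice, allowing for five days. Bag the tubes, bury them centrally and declare the dry ice.

Each sample contains roughly 90 ng of DNA before extraction losses, enough for enzymatic methyl-seq or low-input bisulphite sequencing but below standard array input. The RNA will also need a low-input library kit.

If your collaborator insists on their own extraction method, snap-frozen pellets will work, with some loss. Either way, collect double-negative cells from each sort for comparison, and use a spare tube of those to test the extraction first.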